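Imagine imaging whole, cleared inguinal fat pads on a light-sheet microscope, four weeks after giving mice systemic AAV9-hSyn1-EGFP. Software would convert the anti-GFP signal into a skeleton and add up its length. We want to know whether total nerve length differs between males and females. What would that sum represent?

The skeleton comes entirely from hSyn1-driven reporter. Its length equals true length multiplied by the fraction labelled, and imaging the whole pad cannot raise that fraction. This vector can miss tyrosine hydroxylase (TH) and CGRP axons here, even after anti-GFP staining. Since laboratories disagree, estimate the fraction yourself: co-stain pilot pads for GFP, TH and CGRP, with a saline control, and divide double-positive length by each marker's length. Retain hSyn1 if both classes are covered. Otherwise test EF1α, changing nothing else, and adopt it if it captures them.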